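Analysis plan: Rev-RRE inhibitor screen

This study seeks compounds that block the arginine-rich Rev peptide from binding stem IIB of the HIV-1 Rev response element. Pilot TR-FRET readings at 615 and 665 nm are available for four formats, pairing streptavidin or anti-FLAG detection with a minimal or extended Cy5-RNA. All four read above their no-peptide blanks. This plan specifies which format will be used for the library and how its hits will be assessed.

**Selection.** Formats will be judged by loss of signal, measured as R = emission at 665 nm / emission at 615 nm. A format qualifies only if it meets three conditions:

1. Tagged, arginine-substituted peptide brings R toward the blank.
2. Labeled RNA with a disrupted internal binding loop does likewise, allowing some residual signal.
3. Unlabeled wild-type partners compete, while unlabeled mutants do not.

If none qualifies, we will change the tag or RNA length before optimizing.

**Rationale.** Ranking by brightness could select an assay that misses inhibitors. Streptavidin detection on either partner can produce largely nonspecific signal, and longer RNA can keep signaling without its binding site. We provisionally favor anti-FLAG with the minimal hairpin. Because that preference derives only from Tat-TAR, all four formats will face identical tests.

**Screening.** We will require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| to exceed 0.5 between uninhibited and competitor-treated wells. Blanks cannot demonstrate displacement.

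**Confirmation.** Hits will undergo gel shifts, Rev-dependent and Rev-independent reporter assays, and viability testing.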